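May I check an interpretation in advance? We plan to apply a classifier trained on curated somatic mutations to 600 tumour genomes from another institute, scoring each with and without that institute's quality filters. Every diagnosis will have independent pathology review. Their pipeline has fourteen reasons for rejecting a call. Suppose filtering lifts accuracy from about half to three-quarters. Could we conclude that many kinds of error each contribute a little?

Unreliable diagnoses would be most readers' first concern, but the independent review addresses that.

Your comparison removes many things at once and then tries to apportion the credit. A combined effect can't reveal how it is divided, and with errors the division can be very uneven. A consistent error probably shifts sample after sample in one direction, while irregular ones do little to obscure the pattern.

Fourteen rejection reasons therefore needn't mean fourteen comparable causes. You would have shown that filtering helps, but your conclusion could badly underestimate the benefit of one targeted correction.

In this kind of collapse, taking out a single context-specific false substitution can close about four-fifths of the gap with the other failed calls still present. That isn't a universal fraction, so measure yours. Compare the trinucleotide spectra of failed, passing and training calls, matched by cancer, and examine the wider context of classes inflated across unrelated types. Remove each alone and divide its gain by the gain from full filtering. Confirm the leader in held-out tumours, against deleting equally many other failed calls. Consider diffuse damage only if no candidate stands out, and then test it by cumulative removal.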